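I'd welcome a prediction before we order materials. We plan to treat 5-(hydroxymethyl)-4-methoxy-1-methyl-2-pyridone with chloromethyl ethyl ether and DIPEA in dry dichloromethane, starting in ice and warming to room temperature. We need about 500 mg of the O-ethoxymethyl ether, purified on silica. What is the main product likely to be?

Whenever a routine protection meets a ring that can react at two atoms, I ask whether the precedent really covers that electrophile, since a different reaction pathway can favour a different site. Methoxy 2-pyridones with your chloride are a case in point. For reasons still unproven, dichloromethane can give mostly the N-isomer and silver carbonate nothing else, whereas DIPEA in DMF favours oxygen. The wrong isomer can then fail in LDA-mediated ketone addition despite a normal colour.

That competition requires a ring NH, whose loss lets either atom end up substituted in a neutral product. Your nitrogen already carries a methyl group, leaving the primary alcohol as the site to be protected.

Expect the ethoxymethyl ether of that alcohol, with the ring unchanged. DIPEA in dichloromethane is standard for this, so go ahead, handling the volatile, carcinogenic chloride in a hood.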